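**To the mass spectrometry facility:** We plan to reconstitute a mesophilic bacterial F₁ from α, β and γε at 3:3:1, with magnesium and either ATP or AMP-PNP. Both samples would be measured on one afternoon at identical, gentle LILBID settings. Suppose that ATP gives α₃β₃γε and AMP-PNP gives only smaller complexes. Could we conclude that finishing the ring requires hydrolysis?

**Reply:** People usually ask first whether the laser is simply too harsh for F₁, but intact rings in your ATP sample at the same settings would answer that. The weaker link is treating a substitution as though it changed only one thing. Functions built from common parts often fail together, and the one you aimed at then looks more essential than it is. HIV integrase mutants made to lose RNA binding also stop binding a host protein, so their defects show only that the shared surface matters.

In your experiment, AMP-PNP prevents hydrolysis but also puts a slightly different molecule between the subunits. Either could explain the small complexes, so you risk claiming an energy requirement that isn't there.

Analogues can differ even when hydrolysis is irrelevant. One bacterial F₁ forms its 378 kDa ring with ADP or ATPγS, yet reaches only α₂β₂γε, about 270 kDa, with AMP-PNP. The third αβ pair seems particularly sensitive, though it's unknown whether it fails to join or is easily lost. Other groups' results are mixed, so check your enzyme.

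Please send ADP, ATPγS and nucleotide-free samples as well. Use 2 mM each of nucleotide and MgCl₂, which we'll maintain during measurement, and confirm any missing ring by size exclusion. Complete rings with ADP would rule out a need for ATP hydrolysis.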